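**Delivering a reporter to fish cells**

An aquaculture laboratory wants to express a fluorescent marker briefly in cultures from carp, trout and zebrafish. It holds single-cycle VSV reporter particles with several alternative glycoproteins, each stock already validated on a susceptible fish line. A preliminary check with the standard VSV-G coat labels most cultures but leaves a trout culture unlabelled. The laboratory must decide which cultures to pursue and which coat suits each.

The trout culture has failed with only one coat. Fluorescence depends on both entry and expression from the core, so this failure cannot show which step is blocked. Another glycoprotein may deliver the same core efficiently.

Apply every coat to every culture, alongside replicate wells receiving matched doses of envelope-free particles. Reproducible signal above that background from any coat establishes that the culture can report entry. Read negatives again at about 72 hours, and classify cultures that remain wholly negative as unresolved.

Avoid ratios to VSV-G, since a fivefold weakness in its entry makes every other coat appear five times better. One suggested score uses equal cell numbers and unsaturated doses. Convert the labelled fraction p to m = −ln(1 − p), obtain T = (m − m_background)/v for stock volume v, and report log10(T_culture/T_reference) for the same stock on a fixed susceptible line.

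Evidence for such selective resistance comes from few lines. If a single coat succeeds, check its specificity with a blocking antibody.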